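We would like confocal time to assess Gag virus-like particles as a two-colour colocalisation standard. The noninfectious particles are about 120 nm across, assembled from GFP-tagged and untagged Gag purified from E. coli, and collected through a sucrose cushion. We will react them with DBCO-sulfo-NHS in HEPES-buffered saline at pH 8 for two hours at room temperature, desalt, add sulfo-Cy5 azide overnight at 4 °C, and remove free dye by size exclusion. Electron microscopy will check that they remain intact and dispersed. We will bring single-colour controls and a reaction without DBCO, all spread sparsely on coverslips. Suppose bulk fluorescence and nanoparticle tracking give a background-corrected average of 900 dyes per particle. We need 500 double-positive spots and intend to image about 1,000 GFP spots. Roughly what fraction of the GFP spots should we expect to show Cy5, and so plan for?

An average of 900 dyes tells you about individual particles only if the dye is spread reasonably evenly. Chance alone would leave essentially none unlabelled at that mean, so a large Cy5-negative fraction would require a separate class of green particles that the chemistry misses, or something else carrying most of the dye.

Your preparation leaves little room for either. Particles harvested from mammalian cultures can come with vesicles that take up label and register in nanoparticle tracking, but yours are assembled from purified protein. They have no membrane, and each presents many lysines on the same Gag building blocks. GFP content may vary, but that should not stop any particle reacting. HEPES at pH 8 suits the NHS reaction, and with a few thousand Gag molecules per particle, 900 dyes is chemically plausible. Free or merely adsorbed Cy5 could inflate the figure, but size exclusion removes the former and your reaction without DBCO would reveal either.

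Could labelled particles still look negative? Neighbouring Cy5 molecules can quench one another, but your estimate already comes from fluorescence, and even a tenth of that signal should be readily visible by confocal microscopy. Unassembled GFP-Gag should mostly have been left above the cushion, and any released later would be far dimmer than a whole particle. Electron microscopy will catch substantial breakage or clumping. In the other direction, sparse spreading makes accidental overlaps rare, and the single-colour controls will expose bleed-through. A small chromatic offset could separate true pairs, so allow for it when matching spots.

I would expect nearly all the GFP spots to show Cy5, probably 95% or more, and would use 90% for planning to allow for debris and detection losses. The exact percentage is a judgement, but I am confident of clearing the 50% you need. Your 1,000 GFP spots should give about 900 or more double positives, so go ahead and book the session as planned.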